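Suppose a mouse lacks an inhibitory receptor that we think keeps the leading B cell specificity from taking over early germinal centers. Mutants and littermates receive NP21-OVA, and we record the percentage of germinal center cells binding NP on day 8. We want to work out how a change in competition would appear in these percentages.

Let N and O count NP and OVA binders. NP's share of them is R/(1+R), where R = N/O. Dense hapten boosts avidity, making R large. Algebraically, doubling R from 50 moves that share about one percentage point, whereas doubling it from 2 moves it about thirteen.

Therefore, reduce haptenation until both populations are measurable, stain for both, and compare R between genotypes.

A higher R could also mean a simple preference for NP. So use two piloted conjugates, roughly NP9-OVA (R above one) and NP3-OVA (R below one). Stronger dominance pushes R away from one in both.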